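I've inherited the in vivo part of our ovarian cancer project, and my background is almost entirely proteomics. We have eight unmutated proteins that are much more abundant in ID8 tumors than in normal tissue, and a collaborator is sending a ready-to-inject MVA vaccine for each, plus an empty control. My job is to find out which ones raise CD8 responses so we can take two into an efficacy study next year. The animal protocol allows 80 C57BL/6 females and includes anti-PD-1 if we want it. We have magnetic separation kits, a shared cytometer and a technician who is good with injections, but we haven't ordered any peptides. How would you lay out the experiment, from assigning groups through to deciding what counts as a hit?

I'd screen each vaccine separately in tumor-free mice by IFNγ ELISPOT, which counts responding T cells, then confirm the best in tumor-bearing mice. Use five mice per vaccine and five for empty MVA, making 45. Randomize animals aged 8 to 10 weeks, spread groups across cages, and code the samples. Skip anti-PD-1 for now, since it adds a variable you don't need for ranking.

Order peptides first, as they take weeks. Get one pool per protein of 15-mers overlapping by 11, plus the vaccinia B8R 20 to 27 peptide to confirm that each vaccination took. If that's too expensive, use 10 to 20 predicted H-2Kb and H-2Db binders per protein, accepting that you may miss epitopes.

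Give about 10^7 PFU intramuscularly on days 0 and 21, and take spleens on day 28. Stagger this into manageable cohorts with every group represented, and rehearse the assay beforehand on three extra mice given empty MVA.

Isolate fresh CD8 cells by negative magnetic selection. Plate 200,000 per well in triplicate on precoated plates, with 100,000 CD8-depleted splenocytes from control mice to present peptide. Incubate for about 18 hours with the matching pool at 1 to 2 µg/mL per peptide, matched DMSO, B8R or ConA as a positive control. Use fewer cells for B8R, which can saturate wells, and test the empty-vector mice against all eight pools.

Define a hit beforehand, treating each mouse as one replicate. A reasonable rule is that at least three of five mice exceed 50 spots per million CD8 cells after background subtraction, twice their own DMSO count, and the highest empty-vector response to that pool.

Retest the top three against empty MVA in ID8-bearing mice, six per group, leaving eight spare. Choose the two that repeat best, favoring those whose CD8 cells also recognize IFNγ-pretreated ID8 cells, since abundance doesn't guarantee presentation. If only B8R responds, suspect self tolerance or vector dominance, and use the remaining mice to try a DNA or adenoviral prime before MVA.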